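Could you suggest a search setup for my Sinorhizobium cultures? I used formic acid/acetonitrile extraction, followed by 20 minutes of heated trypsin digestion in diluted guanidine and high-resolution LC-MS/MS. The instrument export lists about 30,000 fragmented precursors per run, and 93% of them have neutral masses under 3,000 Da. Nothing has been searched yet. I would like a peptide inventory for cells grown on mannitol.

Run an ordinary tryptic search with two missed cleavages and filter it to 1% FDR. Fast, heated digests in guanidine call for five when they leave a large population of heavy, partly cleaved peptides that a standard search would exclude. Your export shows that 93% of the fragmented precursors are below 3,000 Da, as expected of thorough digestion. Because that figure precedes any search, identification limits cannot have biased it. There is no large heavy population to recover, so build your inventory from the standard results.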